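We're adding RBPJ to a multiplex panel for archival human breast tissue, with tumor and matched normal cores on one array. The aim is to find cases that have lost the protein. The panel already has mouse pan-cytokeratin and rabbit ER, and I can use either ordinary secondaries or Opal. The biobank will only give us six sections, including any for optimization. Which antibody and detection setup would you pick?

I'd use rabbit monoclonal D10A4, which detects total RBPJ, with Opal. Stripping between rounds lets you use two rabbit primaries, and amplification helps keep weak expression from being scored as loss. Rat T6709 would fit ordinary secondaries, but its staining can track Notch activation, so tumors with little Notch activity could look as if they had lost the protein. That may not hold in every tissue or lab, so if you're considering it, check it against D10A4 on your own normal breast sections.

Optimize on your own breast FFPE tissue first, ideally alongside wild-type and RBPJ knockout cell pellets. Start at the datasheet IHC dilution, titrate downward, and compare pH 6 and pH 9 retrieval. Try RBPJ first with Opal 570, then ER with 690 and cytokeratin with 520, using fluorophores at about 1:100. Check stripping by omitting the ER primary, since carryover would look like nuclear coexpression.

Then allocate the six sections this way:

1. Use one for RBPJ alone with DAB, to check the archival material.
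2. Use one to pilot the multiplex.
3. Use two for the final run and a replicate.
4. Reserve two for failures or confirmation with a second antibody for total RBPJ.

Call loss only when tumor nuclei are negative and neighboring stromal or immune nuclei are positive. Cores that are blank throughout are unscorable, even if their matched normal stains.

If stripping lifts cores or weakens the signal, fall back on RBPJ DAB, with ER and cytokeratin on the adjacent section. Have the sections cut only after optimization, because antigenicity fades in storage.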